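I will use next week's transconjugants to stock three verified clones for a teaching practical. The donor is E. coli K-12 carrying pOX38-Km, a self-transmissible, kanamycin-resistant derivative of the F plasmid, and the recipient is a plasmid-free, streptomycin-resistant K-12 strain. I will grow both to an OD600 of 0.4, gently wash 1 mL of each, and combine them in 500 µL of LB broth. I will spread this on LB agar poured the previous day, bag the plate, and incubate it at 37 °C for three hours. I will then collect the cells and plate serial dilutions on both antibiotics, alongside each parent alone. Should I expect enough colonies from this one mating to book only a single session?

One millilitre of E. coli at an OD600 of 0.4 contains roughly two hundred million cells. Allowing for washing losses, the mating will have at least a hundred million of each parent. Spread over a standard plate of about 60 square centimetres, that is one cell per 15 to 30 square micrometres, putting neighbours around four or five micrometres apart. F pili reach several micrometres, and growth will close the gaps, so contact should be plentiful.

Half a millilitre may not soak fully into day-old agar inside a bag. It would initially form a film about 80 micrometres deep, leaving many cells suspended. That would matter for a plasmid needing a solid surface, but F has long, flexible, retractile pili and transfers efficiently in liquid. The film would contain several hundred million cells per millilitre, a good density for broth mating, so a wet plate is harmless.

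Washing could shear some pili, but they regrow within minutes, against 180 minutes of incubation. Transfer by pOX38-Km is derepressed, and moving roughly 60 kilobases takes only a couple of minutes, leaving ample time to express kanamycin resistance. Conversion of a tenth or more of the recipients would be unsurprising. Even at one in ten thousand, there would be about ten thousand transconjugants, and plating a hundredth of the harvest would give about a hundred colonies. Serial dilutions will cover the more likely outcome of far greater numbers.

False positives could arise from donors mutating to streptomycin resistance, but at around one in a billion cells there would be only a handful in the entire harvest. Spontaneous kanamycin resistance in recipients should likewise be negligible beside true transfer, and the parent-only plates will reveal any unexpected resistance or failed selection.

This mating is very likely to give far more colonies than are needed to verify and stock three clones. Book the single session and carry it out as described.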